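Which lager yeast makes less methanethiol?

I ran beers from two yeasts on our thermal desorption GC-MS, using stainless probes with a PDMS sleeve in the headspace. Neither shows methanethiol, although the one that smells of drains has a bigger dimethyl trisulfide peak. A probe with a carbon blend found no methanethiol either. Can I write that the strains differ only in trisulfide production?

That conclusion could blame the wrong compound and dismiss one that is really there. Probes built on steel can miss methanethiol even at hundreds of µg/kg, and may inflate trisulfide as much as severalfold. Both of yours have a steel core, so their agreement proves little. Thiol oxidation on the metal would explain this, although it has not been established.

Rerun the beers with a thin-film SPME device plus one glass-jacketed PDMS stir bar. The film's area and the bar's capacity generally work better together, whereas a blended coating gives up PDMS volume.

First clean both in nitrogen at 230 °C, allowing one hour when new and three between runs. Close them inside a 20 mL vial with 3 g of beer and internal standard, mounted at a set depth clear of liquid and foam. Keep the vial at 40 °C for 150 minutes. Skip stirring, which might encourage oxidation, though that is only a precaution.

Next, put the two in the same desorption tube. Run splitless at 50 mL/min, waiting 1.5 minutes at 30 °C before climbing at 100 °C/min to a five-minute hold at 240 °C. Use a Tenax TA trap at −10 °C, and fire it at 240 °C for five minutes, splitless, into a 60 m wax column. This program is serviceable rather than optimized.

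Not every lab sees the same behavior, so test both samplers on beer spiked with about 10 µg/kg of methanethiol and nothing else. Look for the thiol and for extra disulfide or trisulfide, which a mixed standard would conceal. Scan 60 to 180 minutes too, stopping once gains end or repeatability slips.

Finally, build your curves in beer. Detection and quantitation limits are 3σ/S and 10σ/S, with σ the standard deviation of the bottom standard's response and S the slope. Spike to confirm values below 5 µg/kg, and never compare raw areas across compounds, because methanethiol responds far more weakly.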